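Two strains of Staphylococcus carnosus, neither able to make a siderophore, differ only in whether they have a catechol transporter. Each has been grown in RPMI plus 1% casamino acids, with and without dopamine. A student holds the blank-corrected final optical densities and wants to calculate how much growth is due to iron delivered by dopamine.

Iron-limited yield reflects all accessible iron, including any delivered by catechol-like compounds in casamino acids. Call that contribution H, dopamine's D, and the background B. Roughly, the untreated mutant gets B, the untreated parent B + H, and the treated parent B + H + D. Thus H alone can separate the strains and, by saturating growth, conceal D.

Because H is uncertain for any lot, test both strains without dopamine, with and without casamino acids, each with and without 20 µM FeCl₃. If iron closes a supplement-dependent gap, confirm by complementation and switch to validated defined medium before calculating OD(with dopamine) − OD(without).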